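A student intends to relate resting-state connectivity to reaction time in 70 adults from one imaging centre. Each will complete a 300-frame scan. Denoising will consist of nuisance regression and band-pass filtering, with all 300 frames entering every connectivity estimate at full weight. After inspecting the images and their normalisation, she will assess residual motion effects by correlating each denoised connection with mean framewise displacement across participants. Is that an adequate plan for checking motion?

Question 1. When can a check against mean displacement miss a dependence on lost data?

It can do so when frames have been scrubbed and participants lose different amounts. The mean then describes only the retained frames, and connectivity can pass against it while varying with the number removed. Such data also need testing against scrubbed count and proportion retained.

Question 2. Does that apply to this student's scans?

No. Everyone contributes the same 300 frames, so the scrubbed count is zero and the proportion retained is one for every participant. A quantity that does not vary cannot explain differences between people, and a correlation with it is undefined. Her mean also covers the whole scan, including its largest movements.

Question 3. What should she do?

She should run the check she planned, comparing the connection-by-connection correlations with a null distribution made by permuting participants. An overlap above 95% is the commonly used standard. If her denoised data meet it, she should move on to reaction time without adding a frame-loss test.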